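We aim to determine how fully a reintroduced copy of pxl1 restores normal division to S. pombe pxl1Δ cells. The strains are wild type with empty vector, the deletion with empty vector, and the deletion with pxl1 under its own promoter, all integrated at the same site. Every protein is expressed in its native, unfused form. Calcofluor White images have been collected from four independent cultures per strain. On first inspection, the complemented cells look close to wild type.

A nearly normal appearance can mislead when strains carry GFP-Bgs1. That fusion partly relieves the sliding and septation defects of pxl1Δ, which reduces the apparent need for Pxl1 even when the control shares the tag. Here every protein, including Bgs1, is unfused, and septa were detected with a stain. We will therefore compare the three strains directly and accept the differences at face value.

1. Image files will be coded so that the scorer does not know the genotype. All intact, focused cells with both tips visible will be included.
2. For each singly septated cell, the scorer will record length L and the distance d between the septum and the nearer tip. Percent offset will be 100 × (L/2 − d)/L. We will plot the distributions and calculate the fraction above 10% in each culture.
3. Unseptated, singly septated and multiseptated cells will be counted separately and expressed as fractions of all cells.
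4. For each defect frequency, the effect of losing Pxl1 will be deletion minus wild type. The remaining defect will be complemented strain minus wild type. Both will be reported with 95% confidence intervals, treating the culture as the unit of replication.
5. Percent restoration will be 100 × (deletion − complemented)/(deletion − wild type). It will be calculated separately for position and septation, with its uncertainty, since the two need not recover equally.

If the remaining defect is small and its interval is narrow, we will conclude that the reintroduced gene restores most or all of the measured function. If a clear defect persists, we will report partial complementation. A wide interval will call for additional cultures of the same three strains, which are sufficient to answer the question.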